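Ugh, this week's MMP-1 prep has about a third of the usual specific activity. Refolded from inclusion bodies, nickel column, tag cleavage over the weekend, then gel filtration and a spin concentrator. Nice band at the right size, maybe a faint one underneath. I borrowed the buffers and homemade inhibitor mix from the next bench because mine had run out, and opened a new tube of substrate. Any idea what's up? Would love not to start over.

I'd suspect the borrowed solutions: EDTA in the inhibitor mix or no calcium in the buffers. That's often recoverable, so ask for the recipes, then check in this order.

1. For metal loss, desalt an aliquot into 50 mM Tris, 150 mM NaCl, 10 mM calcium chloride, 5 µM zinc chloride, pH 7.5. Assay after an hour and overnight, and treat the rest if it recovers.
2. Test the new substrate with a good prep. If that's low too, check its concentration or replace it.
3. The faint band could be weekend self-cleavage, which hurts collagen digestion more than peptide hydrolysis. Next time, cleave the tag overnight at 4 °C.

If it's still low, check activation if you made proenzyme. Otherwise, rerun gel filtration and titrate with TIMP to dose by active enzyme.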